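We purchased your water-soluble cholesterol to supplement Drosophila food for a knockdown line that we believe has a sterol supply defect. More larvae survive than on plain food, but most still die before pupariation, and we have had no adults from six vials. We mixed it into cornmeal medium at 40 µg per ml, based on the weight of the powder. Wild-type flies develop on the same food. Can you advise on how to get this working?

The most likely problem is underdosing. Water-soluble cholesterol is mostly methyl-β-cyclodextrin carrier, typically with only 4 to 5% cholesterol by weight, so your food received about 2 µg/ml of cholesterol.

1. Check the cholesterol content on your lot's label or certificate of analysis. At 40 mg per gram, you need 1 mg of powder per ml of food to supply 40 µg/ml.
2. Test 10, 40 and 100 µg/ml of actual cholesterol. Dissolve the powder in water and stir it thoroughly into food cooled to about 50 °C.
3. Include plain food and matched carrier-only controls for both genotypes. Cyclodextrin binds sterols and can be harmful at higher doses, so wild-type tolerance needs rechecking.
4. Use at least three vials of 30 newly hatched larvae per condition, and score molts, pupariation and adults for several days beyond the controls. Supplement any yeast paste too, or larvae will feed on it and miss the dose.

If the carrier proves toxic, use ordinary cholesterol from an ethanol stock, keeping ethanol at about 1 to 2% in all groups.

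Near-normal development at the corrected dose would support a supply defect. One extra molt would not, since extra cholesterol can also push a weakened ecdysone pathway that far. If larvae still stall, try fresh 7-dehydrocholesterol or 20-hydroxyecdysone (about 0.3 mg/ml) alongside cholesterol, and compare how many reach third instar or beyond. Clearly better rescue with either would point toward impaired steroid synthesis, which you can check by measuring biosynthetic enzyme transcripts in ring glands.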